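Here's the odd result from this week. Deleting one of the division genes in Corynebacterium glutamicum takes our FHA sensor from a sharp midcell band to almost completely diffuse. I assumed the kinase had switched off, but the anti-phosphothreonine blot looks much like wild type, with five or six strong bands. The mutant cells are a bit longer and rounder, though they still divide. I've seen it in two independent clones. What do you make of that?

My best bet is that the kinase is still active, but the sensor's particular docking site is missing from midcell. An FHA sensor can depend on one substrate even while other septal proteins stay phosphorylated, possibly because it also contacts a second surface on that protein, or because that protein supplies most of the accessible phosphothreonine. The blot shows a handful of abundant phosphoproteins, so it could easily miss the loss of one substrate, and it says nothing about location. Two clones make a stray mutation unlikely.

The simplest version is that the deleted protein is itself the phosphorylated ligand, or recruits that ligand to the septum. Next, it may bring the kinase and substrate together, so that one site goes unphosphorylated while the rest are fine. Third, the longer, rounder cells may have an altered or shorter-lived septal structure, making the loss indirect. Finally, the sensor could be cleaved or more abundant in the mutant, with free fluorophore or excess sensor hiding the band.

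I'd start with a western against the sensor's tag in both strains, and image the sensor alongside HADA or a membrane dye, scoring only cells with septa. Intact sensor at a similar level, absent from clear septa, points to a real loss of recruitment. If it's overabundant, turn expression down. Complement the deletion too, since both clones would share any polar effect on downstream genes, a real concern in the division cluster.

The most informative experiment is then an FHA pulldown from both strains with phosphatase inhibitors, using a binding-dead FHA mutant as the control, followed by mass spectrometry. Tag the best candidate that's lost in the mutant. Choose it by enrichment, since a match to the domain's preferred pThr+3 residue doesn't establish what recruits it in cells. If it leaves midcell, you have a recruitment defect. If it stays but loses phosphorylation on Phos-tag, look at kinase localization, starting with PknA and PknB.

If the deleted protein itself comes down from wild type, complement with alanine substitutions at its candidate threonines. A version that reaches the septum and restores shape without restoring the sensor band would be strong evidence that it's the ligand. Don't rely on glutamate mimics, which FHA domains generally don't recognize.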